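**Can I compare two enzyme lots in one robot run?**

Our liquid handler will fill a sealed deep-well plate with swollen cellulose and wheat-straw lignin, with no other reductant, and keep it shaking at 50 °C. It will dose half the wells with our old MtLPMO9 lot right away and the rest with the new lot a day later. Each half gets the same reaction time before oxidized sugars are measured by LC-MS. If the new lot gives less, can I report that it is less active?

**Best answer:** You could end up rejecting a good lot. With these materials, a day's warm contact between lignin and cellulose before dosing lowers the yield, even with nothing removed, and only your new lot faces that handicap.

Labs don't all get the same result, so check any delay you want to keep. Using one lot, compare delayed and immediate dosing in triplicate, with enzyme-free wells and matched reaction times.

For the lot comparison, reprogram the run so that every well of cellulose receives unsoaked lignin and enzyme together.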